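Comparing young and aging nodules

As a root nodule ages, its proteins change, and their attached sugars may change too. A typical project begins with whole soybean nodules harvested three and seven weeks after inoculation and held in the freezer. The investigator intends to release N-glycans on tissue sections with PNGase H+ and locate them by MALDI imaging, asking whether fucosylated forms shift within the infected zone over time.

Fix the nodules before cutting them, using 10% formalin for 24 hours, and embed them in paraffin. Earlier freezing is acceptable, but unfixed cryosections may give no glycans, probably because glycoproteins are lost or inaccessible. Once the sections are dewaxed and rehydrated, perform antigen retrieval by steaming for 30 minutes in citraconic buffer near pH 3. Transfer them straight to a desiccator, since the customary water exchange removes acid that PNGase H+ requires. This advice rests on little evidence, and experience elsewhere is mixed, so test one section before committing the harvest.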